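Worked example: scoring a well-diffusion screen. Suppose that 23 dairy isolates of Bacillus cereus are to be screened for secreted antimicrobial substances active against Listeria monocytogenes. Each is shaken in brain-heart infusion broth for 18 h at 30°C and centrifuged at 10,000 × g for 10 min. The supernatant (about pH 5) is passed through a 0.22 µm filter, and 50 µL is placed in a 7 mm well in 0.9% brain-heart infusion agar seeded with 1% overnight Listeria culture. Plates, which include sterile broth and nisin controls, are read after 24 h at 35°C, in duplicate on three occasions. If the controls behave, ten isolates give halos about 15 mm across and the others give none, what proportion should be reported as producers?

Report 10 of 23 isolates, or about 43%, as producers of secreted anti-Listeria activity under these conditions.

Filtration removes the Bacillus cells, so the halos come from something diffusible in the supernatant. The sterile broth control shows that the medium is not inhibitory, the nisin control shows that the assay detects inhibition, and the repeats establish reproducibility.

Could acidity alone explain the halos? It would have to keep the agar inhibitory about 4 mm beyond the edge of each well. Listeria can grow at pH 5, and 50 µL of mildly acidic liquid is diluted roughly tenfold across a 15 mm zone of phosphate-buffered agar, which brings it close to neutral. Moreover, the other 13 supernatants were at about the same pH and gave no halo at all. Acidity therefore does not account for the result.

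The screen does not identify the active substances, so the ten isolates are scored as antimicrobial producers, with zones of about 15 mm, and the other 13 as showing no detectable activity.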